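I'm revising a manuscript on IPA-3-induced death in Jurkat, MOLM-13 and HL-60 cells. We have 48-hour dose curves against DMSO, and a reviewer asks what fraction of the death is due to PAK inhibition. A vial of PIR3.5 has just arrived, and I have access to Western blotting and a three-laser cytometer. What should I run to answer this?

The standard response is to subtract death with PIR3.5, but that assumes the isomers have identical side effects. In HL-60 at 20 μM, be prepared for PIR3.5 to kill roughly three times as many cells as IPA-3, making your "PAK fraction" negative.

That expectation rests on little evidence, so first titrate both compounds (5, 10 and 20 μM) beside DMSO in all three lines, holding density constant for the 48-hour assay. Judge each line separately. If PIR3.5 is benign, shared redox damage becomes less plausible. If it is toxic, tell the reviewer that it cannot settle the mechanism either way.

Next, check whether equal doses give equal exposure, because both line and density affect accumulation. Use the violet laser (405 nm, with 450 nm detection) on unstained cells after one hour, and compute (treated mean − untreated mean) / diameter³.

Finally, confirm loss of phospho-PAK2 Ser141 relative to total PAK2 at two hours. Your strongest answer will be whether matching that suppression with an unrelated inhibitor or knockdown also causes death.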